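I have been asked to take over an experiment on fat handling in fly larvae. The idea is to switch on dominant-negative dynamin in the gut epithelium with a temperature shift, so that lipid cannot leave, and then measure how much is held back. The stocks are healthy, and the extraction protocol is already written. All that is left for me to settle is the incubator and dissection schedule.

My instinct is to allow a full day for expression, but that could lose the effect. Retention under this block is temporary: droplets build over 3 to 6 hours and are much depleted by 24. Possibly uptake fails later too, though nobody has shown that. I will dissect about 6 hours after warming. Since the timing rests on qualitative imaging of second instars, I will check it with Nile red in my own larvae and shifted controls. If I see few droplets, I will look earlier before trying a longer induction.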